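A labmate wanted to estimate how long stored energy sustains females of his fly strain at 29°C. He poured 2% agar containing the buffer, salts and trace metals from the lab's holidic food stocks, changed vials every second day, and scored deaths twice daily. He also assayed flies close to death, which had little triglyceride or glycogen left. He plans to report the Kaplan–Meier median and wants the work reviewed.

The thing to check in such an assay is whether the medium cut life short. That can happen on PBS agar, which supplies mostly sodium chloride and no trace metals, so that survival understates how long reserves can last.

His vials already supplied the holidic minerals and buffer, so that concern does not apply, and his measurements near death support depletion. He should go ahead with the Kaplan–Meier curve and report the median with its confidence interval, stating the medium, strain, sex and temperature. No repeat or adjustment is needed.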